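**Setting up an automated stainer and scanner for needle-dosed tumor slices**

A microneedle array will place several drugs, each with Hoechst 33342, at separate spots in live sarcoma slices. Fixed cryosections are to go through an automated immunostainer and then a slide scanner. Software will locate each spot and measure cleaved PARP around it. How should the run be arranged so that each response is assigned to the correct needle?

**Fault to prevent:** If slides enter the stainer first, the software will find Hoechst in all nuclei and no distinct spots. Live-applied Hoechst spreads when fixed tumor cryosections are hydrated, and the stainer's opening rinse hydrates them. Prior washing and fixation do not prevent this.

**Cause:** Remaining free dye is the leading explanation, but transfer from labeled nuclei has not been excluded. Longer wash cycles may therefore achieve nothing.

**Action:** Send each slide through the scanner twice.

1. Scan it dry and unmounted, recording the Hoechst spots and the complete tissue border.
2. Run the immunostaining program and scan again.
3. Register the scans on the border, keeping cleaved PARP out of the fit.
4. Transfer the spot centers from the first scan to the second. Review the overlays, as the accuracy of this step is not established.

**If spots are absent in the dry scan:** Check needle delivery and tissue processing.

**If a slide is already wet:** Scan an adjacent section that has stayed dry, and use it as the map.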